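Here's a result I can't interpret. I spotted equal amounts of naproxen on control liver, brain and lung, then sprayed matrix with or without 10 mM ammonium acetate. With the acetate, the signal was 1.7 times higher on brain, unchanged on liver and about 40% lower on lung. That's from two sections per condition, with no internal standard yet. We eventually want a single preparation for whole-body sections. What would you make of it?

I wouldn't conclude that acetate helps or hurts yet. Tissues differ in salts and lipids, so opposite effects are plausible, but with two sections and no internal standard, spotting and spraying variation could produce both changes.

Repeat with five or six adjacent sections per condition over three spray runs, with all three organs on each slide. Apply naproxen-d3 evenly beforehand and integrate each whole spot, including undosed tissue as a blank. Judge the additive by raw signal to noise, since the ratio to the standard should cancel real enhancement too. Use that ratio to check agreement between organs.

For whole-body work, choose whichever preparation performs best in your weakest relevant organ. If the lung loss holds, omit acetate unless brain sensitivity is limiting.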